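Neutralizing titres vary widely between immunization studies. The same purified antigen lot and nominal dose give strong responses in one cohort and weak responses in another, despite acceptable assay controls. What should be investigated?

Start with formulation and delivery, because the same lot and nominal dose don't guarantee that animals received the same amount of intact antigen. First, though, rerun sera from both cohorts together against one virus stock, measuring antigen-binding IgG alongside neutralization. Low binding and low neutralization point to dose, adjuvant or animals. Similar binding with weak neutralization points to damaged antigen or a shift in the epitopes targeted.

I would investigate in this order:

1. Formulation and handling. Compare adjuvant type and lot, mixing, pH, freeze-thaws and time before injection. Recreate each preparation and measure recovery and conformational antibody binding in what leaves the syringe. If the antigen is an HIV Env trimer and the adjuvants differed, repeat this over three days at 37°C, since carbomer-lecithin can abolish binding to unfixed trimers, though whether that lowers titres is uncertain. Standardize on single-use aliquots mixed within an hour of dosing, resuspend alum between animals, and never freeze it.

2. Administration and timing. Check route, sites, volume, operator, boost interval and bleed day. Titres can fall severalfold within weeks of the peak, so use a fixed bleed, usually 10 to 14 days after boosting.

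3. Animals. Compare strain, supplier, age, sex and health records, and plot individual titres. With five or six outbred animals, a few nonresponders can create an apparent cohort effect. Randomize across cages and size groups from the observed variance.

4. Antigen storage. If the weaker study came later, compare retained vials by size exclusion and binding to a neutralizing antibody. Replace or repurify stock that has deteriorated.

5. Serum and assay effects. If the gap disappears on retesting together, suspect virus stock, cell passage or broad control limits, and include a shared serum pool in future. If it persists, test prebleeds, an unrelated virus and purified IgG to exclude nonspecific inhibition in the strong cohort.

If nothing stands out, run a bridging study crossing the two preparation procedures with the two animal sources, using one operator and schedule. Keep some formulated material from every dosing day and test it promptly, and include a reference immunogen group in later studies so comparisons can be made within each experiment.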